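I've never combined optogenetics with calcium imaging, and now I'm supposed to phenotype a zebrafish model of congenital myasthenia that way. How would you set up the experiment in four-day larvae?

I'd stimulate spinal motor neurons with blue light and record a red calcium sensor in trunk muscle, using both single pulses and trains, because myasthenia may only show on repetition. Use mnx1:Gal4 with UAS:ChR2, plus muscle-expressed jRCaMP1b. jRGECO1a is more sensitive, but blue light can give it false responses. Stable lines are best, although injecting the sensor at the one-cell stage is fine for a pilot. Zebrafish need no added retinal.

Mount larvae on their sides in 1.5% low-melting agarose at 28°C. Wash out tricaine and avoid bungarotoxin or curare, which block the transmission you want to measure. If movement spoils the recording, try the myosin inhibitor para-aminoblebbistatin, starting around 50 µM. Ordinary blebbistatin is phototoxic under blue light.

Image the same three or four somites in each fish at 10x or 20x and 50 to 100 frames/s, with dim excitation near 560 nm. Confine the 470 nm light to the spinal cord to limit visually evoked swimming. Start with 5 ms pulses and raise the intensity until controls respond every time, usually at a few mW/mm². Then give five single pulses 20 seconds apart, followed by trains of 20 pulses at 1, 5 and 20 Hz, with a minute between trains.

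Measure single-pulse ΔF/F0, failure rate and decay time. Compare last and first responses at low frequency, and how well the plateau holds at 20 Hz, where the transients fuse. Aim for 12 to 15 larvae per genotype across three clutches, treating each fish as one observation and genotyping siblings afterwards.

Spend the first session on controls. Opsin-negative siblings reveal light artefacts, bungarotoxin should abolish the response, and a partial curare block shows whether you can detect a moderate defect. Check touch-evoked escape before mounting, too. If mutants swim poorly but their calcium looks normal, film light-evoked bends with the tail freed, or arrange muscle patch recordings, since a fibre that still reaches threshold can give a full calcium transient.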